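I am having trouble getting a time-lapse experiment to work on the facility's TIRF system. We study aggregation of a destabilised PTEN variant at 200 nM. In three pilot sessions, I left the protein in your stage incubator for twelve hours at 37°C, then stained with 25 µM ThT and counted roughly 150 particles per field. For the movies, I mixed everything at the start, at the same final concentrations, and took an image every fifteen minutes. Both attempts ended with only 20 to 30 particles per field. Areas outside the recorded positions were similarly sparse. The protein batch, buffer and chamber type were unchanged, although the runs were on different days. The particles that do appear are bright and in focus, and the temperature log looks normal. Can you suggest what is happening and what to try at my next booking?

My best bet is that ThT is inhibiting aggregation. Your pilots met the dye only at the end, whereas the movies had a 125-fold molar excess present throughout, which could bind early intermediates and slow their assembly. A concentration that stains finished aggregates well can be too much while they form, so start movies at about 1 µM. Sensitivity varies between proteins, so this needs checking for PTEN. The sparse unrecorded areas argue against bleaching or photodamage.

Day-to-day variation comes next, since thawing history, trace seeds and adsorption losses all matter at 200 nM. It is also possible that pipetting in the stain brought suspended aggregates onto the glass in your pilots, as TIRF sees only the bottom 100 to 200 nm.

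At your next booking, spin one aliquot cold at about 20,000 g for ten minutes, then split a single dilution between these conditions, in duplicate with matched solvent:

- Repeat the pilot, adding 25 µM ThT at twelve hours.
- Include 25 µM ThT from the start.
- Include 0.5, 1 and 5 µM from the start, in separate wells.
- Run dye in buffer alone to check background.

Film the wells containing dye. At twelve hours, count fresh fields, bring every well to 25 µM with identical volumes and mixing, and recount after fifteen minutes. This lets you compare them at equal staining.

If final counts fall with increasing starting ThT, the dye is responsible, so film at the lowest concentration that shows the particles and matches the late-stained control. If they are faint, average about 50 frames of 50 ms before adding more dye. If mixing alone restores the count, the problem is delivery to the surface, and a polylysine coating may improve capture. If the pilot repeat is also sparse, look at aliquot handling and use low-binding tubes.

Should every usable dye concentration interfere, stain a separate well every two hours. You lose individual particle histories but still get the kinetics.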